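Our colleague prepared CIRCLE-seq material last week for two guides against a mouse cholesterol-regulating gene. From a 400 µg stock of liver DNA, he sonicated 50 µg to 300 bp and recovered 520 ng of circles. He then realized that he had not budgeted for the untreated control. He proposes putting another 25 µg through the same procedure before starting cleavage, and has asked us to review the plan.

His proposal is sound. Fragmentation becomes worth revisiting when sonication returns so few circles that a scarce sample cannot cover the experiment. In that case, an enzymatic digest may spare another biopsy. Here, 350 µg remains in the tube, and his recovery of just over 1% is what the standard protocol anticipates. The gap comes entirely from the uncounted control.

Three reactions call for 750 ng of circles, leaving him 230 ng short. At his measured recovery, another 25 µg should supply about 260 ng. The margin is slim, so he could reasonably process a little extra. Developing a different fragmentation step would take time, with no established benefit for finding off-target sites.

He should repeat the preparation unchanged, mix the batches so that all reactions share the same material, and allot 250 ng to each. The guide reactions should contain 90 nM each of Cas9 and guide in 100 µL. After sequencing, he should check that the intended targets rank highly, then verify candidates by amplicon sequencing against wild-type DNA.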